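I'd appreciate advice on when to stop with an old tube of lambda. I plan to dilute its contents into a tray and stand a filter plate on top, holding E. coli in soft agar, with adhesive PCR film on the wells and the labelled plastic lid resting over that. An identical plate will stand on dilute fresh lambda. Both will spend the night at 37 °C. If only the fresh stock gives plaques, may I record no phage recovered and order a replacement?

Yes, that would be the right reading. The negative to distrust in this assay is one from wells covered only by a loose lid. In an overnight lambda enrichment at 37 °C, such wells yield no phage from soft agar, although filmed wells do. With broth, the penalty is a lower titre. A negative obtained that way needs repeating under film.

Your wells will already have adhesive film on them, and the lid above it is just carrying the label. Whether the benefit comes from holding liquid in or from restricting gas exchange, your plates will have it. The fresh stock will also show that the host, membranes and recovery procedure work together, so you have no need to compare covers.

Run both plates as described. In the morning, mix each agar well with phage buffer, filter it and titre it separately. If the control gives plaques and the old material does not, enter "no phage recovered" in the stock record and order the new tube.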